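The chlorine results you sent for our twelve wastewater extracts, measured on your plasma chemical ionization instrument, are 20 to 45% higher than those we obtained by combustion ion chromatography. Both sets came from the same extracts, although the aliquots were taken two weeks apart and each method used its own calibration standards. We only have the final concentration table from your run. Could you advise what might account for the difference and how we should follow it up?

A consistently positive but variable difference suggests a matrix effect or a difference in what was measured, possibly on top of a calibration offset. The final table alone cannot show which method is right, so I would check these in order:

1. Inorganic chloride may explain it. Our plasma measurement responds to chloride as well as organic chlorine, so if your procedure included adsorption and a nitrate wash, ours could read higher. Direct ion chromatography of the extracts would show whether chloride matches the gap.

2. Our processing may have inflated the results. If signals were ratioed to a reagent ion, phosphorus or sulfur in the extracts could have depleted it. With a chloride-selective reagent metal such as lead, phosphorus can lower that ion much more than the chlorine signal, probably because the metal phosphate ion formed still ionizes HCl, so the ratio overcorrects. We should review the raw traces, blanks and isotope ratios, and send you results with and without normalization.

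3. The calibrations may disagree. Exchanging standards would reveal this, although it would give a fairly constant percentage difference.

4. The extracts may have changed. Evaporation would raise the later results, while volatile losses would lower them, so please check dates, seals and any recorded weights.

5. Combustion recovery may be low, which an organochlorine spike would test.

Please send your preparation details and keep the remaining extracts cold and sealed. I suggest we both rerun three, spanning the discrepancy, on the same day with a shared standard, a dilution and standard additions.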